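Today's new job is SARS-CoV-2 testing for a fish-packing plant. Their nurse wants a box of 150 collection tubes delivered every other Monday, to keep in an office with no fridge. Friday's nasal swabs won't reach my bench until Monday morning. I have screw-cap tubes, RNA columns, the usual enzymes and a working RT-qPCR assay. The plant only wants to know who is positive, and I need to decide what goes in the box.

There are two waits to think about, one before swabbing and one after. My instinct is to keep proteinase K safely here and add it on Monday, but that abandons the RNA to nasal RNases all weekend. It also has me opening live samples.

Could the enzyme survive the first wait instead? Yes, plain water keeps it usable at room temperature for around fourteen days, which matches the deliveries. So it goes in the box, already in the tubes.

For 150 portions of 1 mL, I need 3 mL of 20 mg/mL stock and 147 mL of nuclease-free water. I'll swap out leftovers at each delivery.

Friday's swabs reach their three-day limit on Monday, so they go first. With lids shut, they get half an hour at 37°C and half an hour at 75°C, and then I run the columns. Full precautions apply until I've validated inactivation.

I shouldn't overtrust limits based on so little evidence, especially if that office gets hot. I'll mimic its warmest weekend with low-level virus in pooled nasal fluid, using old and new tubes, and compare paired patient swabs before reporting.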